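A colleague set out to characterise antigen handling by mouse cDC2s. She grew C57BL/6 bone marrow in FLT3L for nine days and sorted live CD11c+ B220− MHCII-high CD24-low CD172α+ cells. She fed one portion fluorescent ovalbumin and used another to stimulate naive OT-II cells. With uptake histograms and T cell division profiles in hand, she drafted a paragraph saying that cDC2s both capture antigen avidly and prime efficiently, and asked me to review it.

Results like these arise when different cells in one tube dominate different assays. Half or more of her gate can consist of CD115+ CX3CR1+ DC-lineage precursors, which take up a great deal of protein but prime poorly. They probably supplied most of the fluorescence, while the cDC2s drove T cell division. Bright MHCII does not exclude them, and neither would Zbtb46, since they express both.

I recommend repeating the experiment with CD115, CX3CR1 and CD83 added to her viability dye and five existing markers, leaving a channel for antigen. She should stain cold because CD115 is easily lost. After gating live singlets and following her original sequence, she should plot CD115 against CX3CR1, with boundaries from fluorescence-minus-one controls. **The double-negative cells are the cDC2s she wants.** The double-positive cells provide a comparator. CD83 then divides the double negatives into mature (positive) and immature (negative) cells. Selecting CD83-negative cells without the preceding step would enrich precursors.

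For uptake, she should give fluorescent ovalbumin for one hour at 37°C and at 4°C, and read each subset separately. For priming, she should pulse the culture with 100 µg/mL ovalbumin for 30 minutes, wash, sort, and titrate each subset against 25,000 naive OT-II cells for three to five days. Survival needs tracking, because precursors fare badly in co-culture and this may explain part of their weakness.

She should expect cDC2s to capture modestly, prime strongly and form clusters with dendrites overnight. A dimmer uptake signal is no reason to reject the sort. She should also report subset frequencies in each condition, as the expected proportions rest on one laboratory's cultures. Until then, her paragraph should say "cDC2-gated cells" and should not credit their uptake to cDC2s.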